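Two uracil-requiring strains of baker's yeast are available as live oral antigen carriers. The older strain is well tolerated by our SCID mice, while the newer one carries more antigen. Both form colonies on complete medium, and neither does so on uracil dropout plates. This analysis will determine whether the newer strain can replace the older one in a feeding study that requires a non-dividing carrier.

The primary outcome will be the lowest uracil concentration supporting growth, because dropout plates miss multiplication on traces that a host might supply. Washed cells of both strains will be counted across a twofold uracil series, with a zero control, in three independent runs. If the newer strain starts growing at low micromolar levels, or far below the older one, we will assume it can divide in mice without reverting and reject the substitution. No safe cutoff is established, so acceptance also requires a four-week SCID pilot tracking burden at the intended dose.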